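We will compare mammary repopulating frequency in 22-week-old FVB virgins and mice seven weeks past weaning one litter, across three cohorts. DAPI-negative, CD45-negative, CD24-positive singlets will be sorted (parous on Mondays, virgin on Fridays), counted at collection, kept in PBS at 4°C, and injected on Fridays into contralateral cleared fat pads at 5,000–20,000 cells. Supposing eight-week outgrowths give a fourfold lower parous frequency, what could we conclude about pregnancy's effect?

The step I would look at hardest is the wait between sorting and injection. Your parous cells spend four days in cold PBS, while your virgin cells spend a few hours. PBS supplies no glucose, protein or survival signals, and cold slows ion pumps, so already stressed cells swell and die. Without protein, others stick to the tube. Because DAPI gating and counting happen at collection, all these lost cells still count towards the dose. Losing three quarters of the repopulating activity would explain your entire result, and that is very plausible over four days.

Parous cells might also tolerate sorting less well, but seven weeks after weaning the apoptosis of involution is over. A fourfold survival difference from sorting alone is unlikely.

You could therefore conclude nothing about pregnancy's effect, since storage would probably lower the parous estimate even if the glands were identical. Contralateral injection controls for the host, but all three cohorts repeat the storage bias. Harvest, sort and inject both groups on the same day, alternating their order, holding them briefly in cold medium with serum, and counting viable cells just before injection. Recounting Monday's cells on Friday would not suffice, because survivors may also engraft poorly.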